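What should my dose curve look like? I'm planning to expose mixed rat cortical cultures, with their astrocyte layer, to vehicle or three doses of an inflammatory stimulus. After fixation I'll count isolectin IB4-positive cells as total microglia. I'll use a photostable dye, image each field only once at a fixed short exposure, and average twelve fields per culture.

Best answer: Bleaching is the usual concern, but a stable dye and a single short exposure take care of that.

Look instead at how your treatment moves the target between forms while one reagent does all the counting. If the reagent prefers one form, conversion masquerades as gain or loss. Blots of the enzyme PTEN show this: one kind of oxidation makes signal fade although the protein remains, probably by concealing the antibody's site.

With IB4, the poorly seen form is the ramified cell, common in vehicle wells. Expect a baseline that's too low and a curve that probably rises as cells round up, even if none divide.

In these cultures, IB4 labels round, activated microglia strongly, but ramified ones can be nearly indistinguishable from background, and a lower threshold lets that background in. Stain every coverslip for Iba1 (start at 1:800) or CD11b (OX42, 1:50), and count nuclei within positive cells. Plot that as your total, and make a separate curve for the fraction that are round and IB4-bright.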